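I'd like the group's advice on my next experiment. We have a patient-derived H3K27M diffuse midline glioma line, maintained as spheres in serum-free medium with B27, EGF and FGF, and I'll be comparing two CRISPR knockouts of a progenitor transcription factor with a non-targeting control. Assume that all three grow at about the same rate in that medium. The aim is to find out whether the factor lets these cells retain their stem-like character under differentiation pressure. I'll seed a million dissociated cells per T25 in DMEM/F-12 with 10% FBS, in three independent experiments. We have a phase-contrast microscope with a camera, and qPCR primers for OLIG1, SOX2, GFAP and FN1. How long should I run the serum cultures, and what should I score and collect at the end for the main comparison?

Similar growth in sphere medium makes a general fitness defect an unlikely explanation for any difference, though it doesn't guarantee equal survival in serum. Suppose only a small minority of your cells can withstand serum, and the factor matters mainly to them. What would you see? Early measurements would describe the majority and might look alike in all three lines. The minority would become visible only after multiplying, and if it grew as floating spheres, ordinary feeding would throw it away.

I can't tell from your description whether such cells exist or how long they need. Here the answer rests on experimental observations of H3K27M cultures, drawn from only a few lines. They flatten, suffer two to three weeks of increased death, and only then may regrow spheres, which can sharply separate controls from knockouts. Control cells that stay attached can turn the factor off and look like knockouts themselves.

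I would therefore keep your flasks going through the die-off for five weeks, unpassaged, replacing half the medium twice a week and returning the floating cells. Photograph weekly and extend the run if control spheres haven't returned, because without them a negative knockout means nothing. For the main comparison, count floating spheres in ten random fields per flask, comparing both knockouts with control across your three experiments. Then collect spheres and attached cells in separate tubes and run all four markers on each, so the monolayer cannot dilute the spheres' signal.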